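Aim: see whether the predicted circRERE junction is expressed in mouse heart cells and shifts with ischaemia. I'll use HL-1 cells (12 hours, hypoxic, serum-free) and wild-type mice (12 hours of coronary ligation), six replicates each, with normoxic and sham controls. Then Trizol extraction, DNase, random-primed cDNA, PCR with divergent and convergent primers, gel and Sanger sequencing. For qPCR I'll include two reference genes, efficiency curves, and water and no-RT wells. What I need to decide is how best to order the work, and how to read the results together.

Establish the junction first, then quantify it.

1. Run convergent and divergent PCR on cell and heart cDNA, alongside the negative controls.
2. Sequence the divergent band to confirm the predicted head-to-tail join.
3. Check primer efficiencies and reference gene stability.
4. Compare hypoxia with normoxia, and ligation with sham, by qPCR.

A correct sequence with clean controls means the junction is expressed, as expected for circRERE. If it changes relative to linear Rere, measured outside the circularised exons, that suggests altered back-splicing or stability. Parallel changes suggest regulation of the host gene. Agreement between models supports an ischaemic response in cardiomyocytes, while a tissue-only change could involve other cell types.

Could a rearranged Rere gene supply the same junction? DNase and clean no-RT wells exclude amplification from DNA. A transcribed exon duplication is conceivable in tumour-derived HL-1 cells, but the same duplication would also have to exist in unrelated wild-type mice. That is very unlikely, so finding the junction in both is good reason to proceed with quantification.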